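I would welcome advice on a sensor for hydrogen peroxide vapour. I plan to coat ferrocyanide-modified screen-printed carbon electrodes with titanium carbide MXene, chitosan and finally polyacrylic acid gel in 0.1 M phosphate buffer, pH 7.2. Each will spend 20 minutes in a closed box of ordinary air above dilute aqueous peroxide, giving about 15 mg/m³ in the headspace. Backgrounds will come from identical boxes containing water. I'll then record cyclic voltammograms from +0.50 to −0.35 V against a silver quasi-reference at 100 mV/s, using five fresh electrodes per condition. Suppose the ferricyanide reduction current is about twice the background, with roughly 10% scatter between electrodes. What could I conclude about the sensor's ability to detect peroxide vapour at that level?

You could conclude that the sensor clearly detects peroxide vapour at about 15 mg/m³, roughly 11 ppm, after a 20-minute exposure under these conditions.

The separation is large compared with the scatter. If the background is 1.0 ± 0.1 and the exposed electrodes read 2.0 ± 0.2, the increase is about ten background standard deviations, well beyond the usual detection criterion of three. With five independent electrodes per condition, the two sets should not overlap, and the comparison already includes variation in fabrication.

The direction of the change also makes chemical sense. Peroxide is extremely soluble in water, so the gel collects it efficiently. It then oxidises ferrocyanide to ferricyanide, which you reduce on the cathodic sweep. Any ferricyanide generated by starting at +0.50 V contributes to the background as well, since both sets receive the same scan.

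The gel can absorb other gases too, so it is reasonable to ask whether one of them could be responsible. To produce this difference, it would have to be more abundant in the peroxide boxes. Both sets contain the same room air at nearly the same humidity, so oxygen and any trace contaminants contribute to both. Slow decomposition of dilute peroxide adds little oxygen beside the 21% already present. There is no source of appreciable alcohol, formaldehyde, phenol, ammonia or nitric acid in this arrangement, and the 0.1 M phosphate would buffer traces of acid or base. Those vapours would become relevant if you later sampled air containing them, but they do not affect this comparison.

You can therefore attribute the extra current to peroxide and report an approximately twofold response over the water-vapour background, giving the mean and standard deviation for each set of five electrodes along with the concentration and exposure time.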